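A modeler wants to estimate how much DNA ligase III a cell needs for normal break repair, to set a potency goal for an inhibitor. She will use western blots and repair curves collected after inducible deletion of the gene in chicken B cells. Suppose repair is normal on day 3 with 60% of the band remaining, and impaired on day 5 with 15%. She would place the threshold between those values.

Question 1. Why would that threshold be unsound?

It equates band intensity with working enzyme. In chicken DT40 cells, extract ligation collapses two to three days after deletion is induced, while much of the band remains. Day 5 also falls after apoptosis begins, around day 4, so that defect is confounded.

Question 2. What should she measure?

She needs joining of linearized plasmid by whole-cell extracts from days 0, 2 and 3, calibrated against diluted day 0 extract. Since laboratories' results differ, she should blot the identical samples. Activity loss that outstrips the band and reverses with 5 ng purified LIG3β is the expected result.

Question 3. What would normal repair alongside inactive extract mean for the potency goal?

It would supply no threshold. Other ligases repair breaks in these cells, and inactive extract does not prove zero enzyme inside them. She should drop the 15–60% range and base the inhibitor decision on repair at days 3 to 3.5, confirmed in null cells rescued by another mitochondrially targeted ligase.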